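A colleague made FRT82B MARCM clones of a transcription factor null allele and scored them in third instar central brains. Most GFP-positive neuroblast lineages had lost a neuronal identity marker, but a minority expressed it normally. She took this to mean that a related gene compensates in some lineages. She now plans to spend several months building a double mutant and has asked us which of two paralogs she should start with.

Neither paralog is worth pursuing until she knows that the normal lineages are mutant. Central brain neuroblasts sometimes stop expressing an intact tub-GAL80, and their descendants inherit that state. Such a lineage glows like any other clone yet still has a working allele. Depending on the insertion, something like one labeled clone in five may be of this kind, which could explain her whole minority. I recommend the following.

1. Above all, repeat the cross with a channel devoted to genotype. An antibody against the deleted factor would serve, but a GAL4-independent marker distal to the FRT on the GAL80 arm is better. True clones lose that marker even if old protein lingers. A second UAS reporter or a test for GAL80 RNA would settle nothing, since both kinds of clone give the same answer.
2. Keep to a single GAL4 copy to limit background, and give controls the same GAL80 insertion, genetic background, age, food, and temperature.
3. Leave some siblings unshocked and count their central brain neuroblast clones per lobe, empty lobes included. Divide by the corresponding count in induced animals to estimate the false fraction, f. Ideally, add shocked larvae without FLP, because leaky FLP makes real clones.
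4. Call genotypes with the identity channel hidden. Then score the confirmed mutants, keeping any that look normal, and state how many clones were rejected.
5. For the existing slides, estimate the mutant frequency of identity loss as (observed − f × control)/(1 − f), provided the rearing conditions match. Bootstrap over brains and show this beside the raw frequency as a sensitivity analysis. It assumes normal heterozygotes and a background unaffected by induction.

If the normal lineages prove heterozygous, they give her no reason to build a double mutant. If confirmed mutants still look normal, compensation becomes worth testing, alongside perdurance and chance.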